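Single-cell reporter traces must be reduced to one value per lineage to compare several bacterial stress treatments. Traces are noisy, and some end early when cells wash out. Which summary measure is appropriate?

I would use the time-averaged, background-subtracted fluorescence per unit cell area, over a fixed window after treatment. Averaging suppresses noise, whereas a maximum exaggerates it and a total integral penalises short traces.

1. Choose one window for all treatments, long enough to include the slowest response, and subtract each lineage's pretreatment mean. Fold changes are unstable when baselines are dim.
2. Set a minimum coverage, such as 80% of the window, and never fill missing frames with zeros. Even an average is biased if a trace ends before the response, so check that complete traces give the same ranking.
3. Report losses for each treatment, since stressed or filamentous cells may wash out preferentially. If many disappear, shorten the window for everyone, or fit a mixed model to the full time courses.
4. Compare treatments using independent experiments as replicates, ideally at least three, and plot the lineage values behind each experiment's median.

If the treatments change growth rate substantially, use mean promoter activity instead, because a stable fluorescent protein accumulates when growth slows. Estimate it as the slope of the smoothed intensity plus growth rate times intensity. For a pulsing reporter, pulses per observed hour is a useful alternative, while the peak of a smoothed trace suits a single early response that every lineage was followed through.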